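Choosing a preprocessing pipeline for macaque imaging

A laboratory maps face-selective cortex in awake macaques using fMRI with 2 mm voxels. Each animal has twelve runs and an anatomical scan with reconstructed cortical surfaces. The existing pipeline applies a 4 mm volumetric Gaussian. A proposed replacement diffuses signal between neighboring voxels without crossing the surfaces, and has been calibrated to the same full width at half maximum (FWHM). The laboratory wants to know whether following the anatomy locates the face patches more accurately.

These voxels are about as wide as macaque cortex is thick, so cutting connections at the surfaces leaves something close to a single layer. Ideally, a kernel two voxels wide averages about 27 voxels in a volume but nine in a sheet. The replacement therefore smooths less despite its calibration, and could win on any score that penalizes blur for that reason alone. A fair evaluation takes six steps.

1. Reserve independent runs for the reference map. An unsmoothed reference containing the test runs shares their noise and probably favors light smoothing.
2. Process the test runs without smoothing and with each method at several widths, such as 2, 4, 6 and 8 mm.
3. Pass many realizations of unit-variance white noise through each pipeline on each animal's own grid and graph. Include any resampling, which adds smoothness. At every gray matter voxel, calculate the variance across realizations. The effective number of voxels averaged is N = 1/variance.
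4. For each diffusion setting, narrow a Gaussian until its median N matches, and apply it to the test runs. This is the essential control. It rests on theory and is approximate because real noise is spatially correlated, so check that residual variances in the real data are similar too.
5. Plot Dice overlap, correlation and absolute error, each calculated relative to the reference, against N. If the methods follow one curve, the amount of averaging is enough to explain their difference. An advantage at matched N supports an anatomical benefit. If neither beats the unsmoothed data, report that the better method degraded agreement less.
6. Assess between-run reliability and the share of active voxels in gray matter separately. A map can become more repeatable without becoming more accurate.

Anatomical constraints may still help, probably most with voxels well below cortical thickness. How much of their advantage comes from weaker smoothing has not been established.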